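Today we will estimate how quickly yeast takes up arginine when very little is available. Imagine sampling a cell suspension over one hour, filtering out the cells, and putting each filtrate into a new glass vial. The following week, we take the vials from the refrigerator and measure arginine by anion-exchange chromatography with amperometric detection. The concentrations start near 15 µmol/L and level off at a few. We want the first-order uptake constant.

Most people would plot log concentration against time and take the slope. But unwashed glass adds a peak beneath arginine's, growing to perhaps 2–3 µmol/L in a refrigerated week. That offset flattens the log plot, making uptake look slow and incomplete.

So before fitting, and before worrying about arginine sticking to glass, inject water stored equally long in identical vials. You need your own value because the size is poorly established. If that apparent arginine exceeds a twentieth of your lowest concentration, repeat the experiment in polypropylene, and then fit the slope.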